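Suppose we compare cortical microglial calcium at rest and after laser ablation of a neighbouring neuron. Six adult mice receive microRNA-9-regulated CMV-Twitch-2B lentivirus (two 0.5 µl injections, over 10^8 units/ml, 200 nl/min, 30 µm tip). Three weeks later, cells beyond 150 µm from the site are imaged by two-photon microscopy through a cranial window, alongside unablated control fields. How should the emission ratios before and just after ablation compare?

I'll start with what the sensor reports. Calcium binding increases FRET in Twitch-2B, raising yellow emission relative to cyan. Microglia lack appreciable microRNA-9, so they retain the transcript while neurons and most other neighbours suppress it. Undisturbed microglia have low calcium with infrequent transients, and a ruptured neuron releases ATP and ADP, which activate their P2Y receptors and mobilize stored calcium.

My main question is whether the cells are really resting after an injection and viral transduction. Inflammation could raise baseline calcium and reduce P2Y12 expression. To erase the difference, though, it would have to push the sensor near saturation or largely abolish nucleotide responses. A fine tip, small slow injections, three weeks of recovery and imaging beyond 150 µm make that unlikely. Mildly activated microglia also still respond to damage, and each cell serves as its own baseline. Ramified morphology and stable ratios in the control fields would be reassuring.

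I also wonder whether the ablation could alter the ratio optically, through bleaching or fluorescent debris. That can matter at the lesion itself, but two-photon damage is tightly confined. Measuring microglial regions clear of that spot and discarding the pulse frames should leave little artefact.

I therefore expect the yellow-to-cyan ratio to be low and fairly steady beforehand, then to rise clearly within seconds of ablation in nearby microglia. The rise should be strongest in the closest cells and the processes facing the lesion, and should subside over roughly tens of seconds to minutes. Some cells may not respond, while unablated fields should stay essentially flat apart from occasional spontaneous events. The comparison should work as planned.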